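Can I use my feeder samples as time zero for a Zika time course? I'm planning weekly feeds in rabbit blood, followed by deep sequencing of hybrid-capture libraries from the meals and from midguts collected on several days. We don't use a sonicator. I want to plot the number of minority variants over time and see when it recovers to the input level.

Best answer: Check them first. At equal depth, tabulate frequencies for all twelve substitution types in each week's meal and the midguts run beside it. In chikungunya amplicons from sheep blood, a batch can show extra low-frequency G>U that multiplies variant counts and nucleotide diversity, even with no sonication. Whether your Zika setup does this is an open question, but an inflated time zero would make recovery look late or absent. Distrust any meal with conspicuous G>U. If G>U is equally low across the board, use your feeder samples unfiltered.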